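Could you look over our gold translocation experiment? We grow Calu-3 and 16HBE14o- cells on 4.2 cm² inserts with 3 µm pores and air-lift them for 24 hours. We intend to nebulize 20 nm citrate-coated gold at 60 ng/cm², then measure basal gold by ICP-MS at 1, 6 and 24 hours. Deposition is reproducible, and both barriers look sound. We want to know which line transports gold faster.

Within a day of air-lifting, different lines can accumulate severalfold different depths of surface liquid. Gold landing in deeper liquid is more dilute and travels farther, so your one-hour ranking might misrepresent the cells.

Prepare about ten additional inserts per line, exempt from barrier assays, and gently scrape cells from all undersides. At exposure time, collect the spares' liquid without rinsing. Depth in µm is 10 × microlitres / 4.2. Below about 4 µL, report an upper bound or use confocal imaging. Add your measured nebulized depth. Dividing 600 by that total gives your starting concentration in µg/mL.

Pilot doses around 60 ng/cm² to confirm measurable signal and a constant translocated fraction in each line. Immediately after exposure, wash underneath and switch plates. At every timepoint, analyse surface liquid (two rinses), cells and basal medium individually, comparing their sum with empty-well gold.

Be suspicious if the deeper line keeps gold on top longer and then closes the gap. Direct evidence that depth causes this is lacking, so repeat at equal depths, with fresh barrier checks, before naming a faster line.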